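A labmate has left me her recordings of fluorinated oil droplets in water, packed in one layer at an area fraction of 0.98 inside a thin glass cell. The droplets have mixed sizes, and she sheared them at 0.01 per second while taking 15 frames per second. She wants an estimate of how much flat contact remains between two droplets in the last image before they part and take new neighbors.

The strain per frame is under a thousandth, which tempts me to answer almost none. Yet a contact can snap shut under very gentle driving, with or without adhesion. My starting estimate will be about the width of one water-filled junction.

That is only an order of magnitude from a single emulsion system, so I'll measure flat length against junction width over many events, mark where shrinkage suddenly accelerates, and repeat with different frame and shear rates. At 0.98, the likely cutoff is too large for reliable vertex simulations of yielding, so the images must decide.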